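# Measure dye photostability within mitochondria

When you compare mitochondrial dyes for photostability in live-cell time-lapses, whole-cell intensity can overstate the useful signal. In U-2 OS cells under continuous structured illumination microscopy, MitoTracker Red loaded at 0.5 μM shows up in the endoplasmic reticulum (ER) within tens of frames, and this off-target signal keeps growing relative to the mitochondria. The cells also brighten briefly before fading. A dye that seems to outlast a competitor by whole-cell intensity can fade about as fast within mitochondria.

The whole-cell curve misleads because it counts dye fluorescing in the ER. The dye probably gets there when light-damaged mitochondria release it, although overloading could also put it there from the start.

Whichever applies, measure mean intensity within mitochondria in every frame and plot it beside the whole-cell curve. Report frames to 20% loss and retention at the end, since dyes can separate late. The mitochondrial curve exposes loss that the whole-cell curve understates. It combines bleaching, leakage and swelling, so read it as usable signal. To define the region, try an automatic threshold on each frame first, and check that the masks keep dim mitochondria and exclude bright ER.

Score off-target signal and swelling separately, because mitochondria can swell without visible leakage. Locate the off-target signal with line profiles against an ER marker. For swelling, report frames until mitochondrial width, measured as full width at half maximum, reaches 125% of its starting value.

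To check your own conditions, record one time-lapse at your usual settings and plot unscaled whole-cell, mitochondrial and non-mitochondrial intensity. Then compare an unexposed field in the same dish with the first frame. If signal outside mitochondria rises only in the exposed field, light drives it. If it is raised in both, suspect time or loading. If it rises only relative to the mitochondria, it may have been there all along, or bleaching may mask new leakage.

PK Mito Red at 0.5 μM also appears in the ER, but later. The covalent dyes Cy3-CA and HZ Mito Red, loaded at 10 μM for 30 min, show no ER signal over hundreds of frames. Both chemistry and concentration differ, so copy them together. Run the check first with lower loading, gentler illumination, other microscopes or other cell types. Depolarizing treatments can also displace potential-dependent dyes.

Whole-cell intensity is still right when you want the total fluorescence left in the cell, wherever it sits. It is also adequate for ranking dyes when the two curves agree and outside signal stays low. When the curves diverge, rank the dyes by the mitochondrial one.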